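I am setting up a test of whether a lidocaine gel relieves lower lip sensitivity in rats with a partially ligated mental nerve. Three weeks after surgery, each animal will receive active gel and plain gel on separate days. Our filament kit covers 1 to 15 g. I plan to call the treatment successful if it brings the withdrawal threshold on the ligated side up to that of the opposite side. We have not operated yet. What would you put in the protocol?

I would first make sure you can measure a rise. The lip becomes accessible when a rat is rearing and eating steadily from your fingers, which takes around 12 days of biscuit training. Withdrawal then requires about 16–32 g on average, so your kit could give identical maximum scores with either gel. Add 26, 33 and 40 g filaments, and flag any animal that ignores the strongest.

Next, establish that there is something to relieve. Measure both sides three times before surgery, include shams, and keep fasting and rewards identical. Partial ligation may leave mechanical thresholds unchanged. Meanwhile, the opposite side's threshold can rise after nerve injury, roughly doubling after constriction. Matching that side could simply mean that you have numbed a normal lip.

Proceed only if the ligated side has dropped against its baseline and the shams, then compare the gels on recovery towards that baseline. Support for this procedure is limited to male rats in one laboratory, so pilot it. Check especially that neither gel disrupts eating, since that could distort the readings.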